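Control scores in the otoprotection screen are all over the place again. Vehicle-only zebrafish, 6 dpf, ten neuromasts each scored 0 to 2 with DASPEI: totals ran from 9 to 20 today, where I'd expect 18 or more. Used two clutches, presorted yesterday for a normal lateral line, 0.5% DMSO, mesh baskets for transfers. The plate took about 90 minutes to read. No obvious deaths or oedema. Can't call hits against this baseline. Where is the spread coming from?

My best bet is the 90 minute read. DASPEI fades after washout, and larvae stained together and left in anaesthetic can score progressively lower. Plot today's control totals against reading order, and if they slope downwards you probably have your answer. Stain in staggered batches that you can read within 15 to 20 minutes, keeping each in the dark and anaesthetising just before scoring. A usual stain is 0.005% for 15 minutes, freshly diluted, followed by two rinses.

Next I'd suspect the baskets, through either uneven staining or abrasion. Trapped bubbles and carried-over medium alter dye exposure, while draining larvae onto mesh can damage hair cells. Poor staining tends to dim whole wells, whereas abrasion gives patchy losses in otherwise bright fish. Use generous volumes, transfer quickly and check for rough mesh. If the baskets have ever held neomycin or another ototoxin, use new ones for controls.

Third, split the scores by clutch. Presorting makes a developmental difference less likely, but the clutches could differ in dye uptake or sensitivity to handling. If they separate, use one per plate or normalise within clutch. DMSO at 0.5% is normally tolerated, so I wouldn't chase that first.

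To separate these in one morning, take about ten larvae per group from each clutch and compare basket transfers with a wide-bore pipette, all in vehicle. Score them immediately after staining and again at 45 and 90 minutes. A decline in all groups points to timing, while low initial scores only in the basket groups point to handling. Restain the low scorers too, since prompt recovery means the hair cells were there all along.

On the next plate, include vehicle and toxin-only controls in every staining batch, score blind and require vehicle means of at least 18. I'd rerun today's compounds. If staggering is too slow, label with fixable FM1-43FX or immunostain for parvalbumin, so you can fix everything at one time and count later.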